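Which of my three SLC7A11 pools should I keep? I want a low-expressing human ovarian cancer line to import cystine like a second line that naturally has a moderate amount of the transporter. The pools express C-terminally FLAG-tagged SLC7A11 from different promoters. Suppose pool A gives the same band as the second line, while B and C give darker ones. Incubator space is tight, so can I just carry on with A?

Measure cystine uptake in all three pools, the parent and the reference before discarding anything. A low-expressing human cancer line given C-terminally tagged SLC7A11 can need more protein than a naturally moderate line for similar uptake. Bands roughly rank unmodified lines, which makes A tempting, but A could fall short.

1. Plate unstressed cells side by side in 12-well plates, including erastin-treated wells to confirm specificity.
2. Add medium containing 5 µM cystine and 0.04 µCi of [14C]cystine for the same time in every well.
3. Wash, lyse and count, then divide counts by micrograms of lysate protein.
4. Express each result relative to the parent. The reference's value is your target. Moderate lines typically import roughly two to five times as much as low ones.

The added transporter may compete for SLC3A2, the partner it needs to reach the surface, though the tag or host could also explain a gap. You can choose without settling that. Keep the pool whose uptake matches the reference, even if it is one of the darker two.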